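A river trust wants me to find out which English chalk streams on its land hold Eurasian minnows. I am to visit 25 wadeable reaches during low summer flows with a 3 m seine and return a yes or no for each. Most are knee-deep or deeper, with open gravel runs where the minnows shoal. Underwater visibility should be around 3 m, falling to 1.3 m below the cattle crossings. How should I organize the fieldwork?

These fish shoal in open, clear water, where I could see them. For North American open-water minnows in clear, spring-influenced streams, snorkeling typically gives two to three times the detections of a small seine. False absences from netting are therefore a risk here, though I can't assume that ratio. Murkiness hurts both methods in those streams, and thin evidence suggests snorkeling may lead down to about 1 m visibility. I'll snorkel wherever visibility exceeds 1 m, also seine some reaches, especially below the crossings, and keep the net if it finds minnows I miss.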